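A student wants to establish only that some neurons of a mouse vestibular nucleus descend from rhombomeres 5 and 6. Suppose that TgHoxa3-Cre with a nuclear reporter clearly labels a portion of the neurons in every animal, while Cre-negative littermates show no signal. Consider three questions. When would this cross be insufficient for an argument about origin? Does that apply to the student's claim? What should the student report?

1. When is the cross insufficient? It falls short when unlabeled cells are used to exclude r5/r6. TgHoxa3-Cre covers only part of r6, so exclusion needs a driver with verified full coverage, such as MafB-Cre.

2. Does that apply here? It does not. The student claims only that some neurons come from these segments, and the labeled cells support that. Reaching the rest of r6 could not take those positives away.

3. What should be reported? The student should use the existing cross and conclude that r5/r6 contributes neurons to the nucleus.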